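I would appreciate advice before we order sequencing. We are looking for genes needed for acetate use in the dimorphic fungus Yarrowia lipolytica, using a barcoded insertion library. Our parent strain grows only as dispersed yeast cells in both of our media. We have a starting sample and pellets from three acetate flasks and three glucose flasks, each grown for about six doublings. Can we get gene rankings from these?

Your strain stays in the dispersed yeast form, so those pellets are the right material. Liquid screens become unreliable when a fungus grows as mycelium, apparently because hyphae stay joined and chance differences among germlings carry through to harvest. In that situation, I would suggest growing the pool on agar and collecting new conidia, if the species made them. Your cells separate and remix as they divide, so go ahead as planned.

Extract DNA from the starting sample and all six pellets, then amplify and count the barcodes. Discard insertions near the ends of coding regions and barcodes with too few reads. For each flask, calculate log2(final relative abundance / starting relative abundance), average within genes, and estimate standard errors.

Rank genes that are clearly depleted on acetate relative to both the start and glucose, since the second comparison removes mutants that grow slowly everywhere. Make the routine checks that replicates agree and that glyoxylate cycle mutants decline on acetate. Then confirm your best candidates individually, starting with those supported by multiple insertions.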